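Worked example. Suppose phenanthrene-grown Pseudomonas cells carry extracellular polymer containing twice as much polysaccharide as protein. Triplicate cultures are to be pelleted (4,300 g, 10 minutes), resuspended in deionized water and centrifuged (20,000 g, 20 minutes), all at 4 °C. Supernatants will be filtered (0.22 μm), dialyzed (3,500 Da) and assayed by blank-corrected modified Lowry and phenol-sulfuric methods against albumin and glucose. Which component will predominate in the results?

We start with two parts polysaccharide to one part protein, so reversing the order requires a combined bias of more than twofold towards protein. Let's see whether the procedure is likely to supply that.

First comes recovery. The gentle spin discards polymer already free in the medium, and the water extraction and harder spin collect mainly loosely bound material, leaving some tightly bound polymer behind. Cold deionized water could also release a little cellular protein. However, Pseudomonas cells generally survive brief exposure to water, and we use no heat, alkali, chelator or sonication. We should expect an incomplete yield, but we have no particular reason to expect extensive lysis or a twofold preference for protein.

Next, phenanthrene degradation produces phenolic intermediates, which can reduce the Folin reagent and masquerade as protein. A reagent blank wouldn't correct for them. But most leave with the culture supernatant, and the remainder, at roughly 100 to 250 Da, should largely pass through our 3,500 Da membrane. Only bound or polymerised material would persist, and it would need to give as much colour as all the real protein just to produce a tie. That is unlikely.

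Finally, our results are in glucose and albumin equivalents. Uronic acids give less colour than glucose in the phenol-sulfuric assay, and amino sugars give very little, so we may underestimate the polysaccharide. On its own, though, that would have to push the average response below half that of glucose. A mixed polymer containing substantial neutral sugar should stay above that, and nothing here suggests an unusual composition.

We therefore expect polysaccharide to predominate, at very roughly twice the protein, with the measured ratio possibly somewhat below 2:1. We would report it as glucose equivalents relative to albumin equivalents in the water-extractable polymer.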